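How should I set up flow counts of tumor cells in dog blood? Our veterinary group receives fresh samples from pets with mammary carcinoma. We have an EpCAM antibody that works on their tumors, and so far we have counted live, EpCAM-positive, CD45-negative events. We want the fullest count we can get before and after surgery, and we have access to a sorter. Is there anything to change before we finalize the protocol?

Yes, stop requiring CD45 negativity. In people, some real circulating tumor cells carry CD45, possibly delivered by white cell vesicles, and your gate would throw them away. The share varies greatly and can be substantial. That evidence is human, and even there the purity of the recovered cells is uncertain, so measure and verify the fraction in your dogs.

1. Build a single lineage channel to recognize leukocytes. The human recipe is CD3, CD14, CD16, CD19, CD20 and CD56. You need canine-validated reagents covering the corresponding populations, including granulocytes. Leave out anything the tumor expresses.
2. Stain fresh blood with that pool, EpCAM, a viability dye and a nuclear dye. Keep CD45 in a channel of its own.
3. Use broad scatter and singlet gates that admit leukocyte-sized cells, then select live, nucleated events.
4. Find the EpCAM-positive cells in both the lineage-negative and lineage-positive populations. Set the threshold with fully stained healthy dog blood and fluorescence-minus-one controls.
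5. Split the lineage-negative candidates by CD45 and retain both groups.
6. Sort the lineage-positive candidates separately. Human tumor cells sometimes bear CD3, CD14 or CD16, so examine these before accepting or rejecting them.
7. Image the candidates bearing leukocyte markers to rule out two cells stuck together. Ideally, look for copy-number alterations in each group against the same dog's leukocytes. Most cells may fail sequencing, so sort spares.

Your count per mL is (both lineage-negative groups + verified lineage-positive tumor cells) / mL of blood. List the three components alongside it.

Establish background for each group from matching volumes of healthy dog blood. Leukocytes missed by the pool will mainly land among your CD45-positive candidates. For recovery tests, include carcinoma cells kept across a permeable insert from leukocytes for about 16 hours, and check that they become CD45-positive while remaining lineage-negative. Ordinary spikes cannot expose this loss.

Clusters and EpCAM-negative cells will still escape you, and cutoffs based on CD45-negative counts will not carry over.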